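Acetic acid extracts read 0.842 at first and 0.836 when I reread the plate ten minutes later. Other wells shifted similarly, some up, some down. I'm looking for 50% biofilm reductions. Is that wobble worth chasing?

No. A change of 0.006 is about 0.7% of your reading, and small shifts in both directions are ordinary read-to-read noise. A 50% reduction would take that well to roughly 0.42, a change about 70 times larger than the wobble.

Use the first read for the whole plate, subtract your blank and carry on. Variation between replicate biofilms will be much larger, so your effort is better spent on consistent rinsing and three independent experiments.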